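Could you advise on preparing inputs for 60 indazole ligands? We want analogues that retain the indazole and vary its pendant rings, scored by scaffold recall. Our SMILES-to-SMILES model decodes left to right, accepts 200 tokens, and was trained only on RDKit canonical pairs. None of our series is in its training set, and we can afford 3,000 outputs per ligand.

Memorised answers would be the usual worry, but your series is absent from the training data.

A subtler question arises whenever a sequential generator must preserve one part of its input: does it matter where that part is written? Models trained on randomised, aligned pairs see many different openings carried into the target, and probably learn to keep whatever comes first. For those models, writing the core first improves scaffold recall.

That advice depends on the training, however, and your model has seen only canonical strings. Reordering would hand it an unfamiliar style of input, which can lower recall. Write ordinary canonical SMILES with RDKit, wherever the indazole happens to fall, generate your 3,000 outputs each, and score them as planned.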